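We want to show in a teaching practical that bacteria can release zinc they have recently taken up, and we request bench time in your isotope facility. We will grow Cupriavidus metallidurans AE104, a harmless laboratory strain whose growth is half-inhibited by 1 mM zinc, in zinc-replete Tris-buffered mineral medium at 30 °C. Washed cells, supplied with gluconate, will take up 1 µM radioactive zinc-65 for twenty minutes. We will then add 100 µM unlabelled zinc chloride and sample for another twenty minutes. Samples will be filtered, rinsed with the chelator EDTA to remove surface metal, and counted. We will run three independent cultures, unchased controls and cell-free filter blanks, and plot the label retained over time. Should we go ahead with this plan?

AE104 lacks the plasmids that give its parent strain high metal resistance, including the Czc exporter, but it retains chromosomal zinc exporters such as the ATPase ZntA. Growth with ample zinc should leave export capacity in place, and gluconate supplies energy after washing. There is therefore a working route for the label to leave.

The chase will not stop radioactive zinc from entering. It dilutes the label about a hundredfold, but total uptake also rises with concentration, so labelled influx could remain appreciable if the importers are far from saturation. To sustain that influx without export, however, cells would have to accumulate about a hundred unlabelled ions for every ion from the original pulse solution. Zinc-replete cells have limited spare storage and respond to such loading by increasing efflux. As the exchangeable pool turns over, its specific activity should fall towards the much lower value outside. Some label may stay tightly bound to proteins, but a partial decline is enough for the demonstration.

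Toxicity could imitate export by making cells leak. The chase is only a tenth of the concentration that halves growth, though, and lasts just twenty minutes. Mild stress is possible, whereas membrane damage extensive enough to release much of the label is unlikely.

Unlabelled zinc could also displace label from the cell surface. The EDTA rinse removes most of that pool from chased and unchased samples alike, so only the remainder could contribute. Surface exchange should be largely over by the earliest samples, while transport should give a continuing decline. The filter blanks account for label retained without cells, and three independent cultures should resolve a substantial difference between the curves. Radioactive decay is irrelevant over forty minutes, given a half-life of about 244 days.

Yes, the practical should go ahead as planned. Retained label is likely to fall after the chase while staying level or rising in the unchased controls, giving students clear evidence of zinc release.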